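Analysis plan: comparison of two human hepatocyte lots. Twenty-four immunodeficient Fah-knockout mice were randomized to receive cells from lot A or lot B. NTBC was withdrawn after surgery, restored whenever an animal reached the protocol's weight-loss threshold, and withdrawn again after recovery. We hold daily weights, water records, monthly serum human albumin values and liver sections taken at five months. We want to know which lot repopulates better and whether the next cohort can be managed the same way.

We first considered whether the rescue rule was unsuitable. That problem arises in Fah-deficient rats, whose weight does not reliably follow liver injury and who survive only about ten days without NTBC. Rats need a calibrated calendar, such as 7 days at 0.2 mg/L and 4 days at 5 mg/L from a week before transplantation. Our hosts are mice, which decline over one to two months, leaving time for a weight trigger to work. We will therefore analyze the experiment conventionally and keep the rule for the next cohort.

1. The primary outcome is the human-marker-positive fraction of whole sections from three lobes, scored blind and averaged within each mouse.
2. We will report the difference between lot means with a 95% confidence interval, treating the mouse as the experimental unit.
3. Log albumin will be modeled by lot, month and their interaction, with a random intercept for each mouse.
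4. Deaths, humane removals and days off NTBC will be tabulated by lot, since an imbalance could affect the comparison.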